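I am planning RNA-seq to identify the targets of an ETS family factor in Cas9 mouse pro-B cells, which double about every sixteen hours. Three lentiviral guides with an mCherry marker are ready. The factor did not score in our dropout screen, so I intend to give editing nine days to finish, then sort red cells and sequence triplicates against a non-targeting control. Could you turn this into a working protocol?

Bring the harvest forward to about day 4. By day 9, a strong response at days 3–5 may have disappeared through compensation or expansion of cells that retain function. Red cells are not all null, and a negative dropout screen does not make waiting safe.

1. Confirm the timing yourself, since results across labs are inconsistent. Sample days 2, 3, 4, 5 and 7 alongside controls, and pick the first reproducible signature. Without a pilot, use day 4, reserving day 2 for essential factors.
2. Follow frameshifts or protein loss at each point, plus the mCherry-positive fraction relative to a Cas9-free culture.
3. Expect diluted effects. Keep the three guides separate, collect eight replicates of a few hundred sorted cells, and add a safe-locus cutting control to your non-targeting one.
4. Call candidates at FDR below 0.1 and absolute log2 fold change above 0.2. Confirm agreement between guides, neighbouring days and a fresh experiment.

Some early hits may still be indirect. If you end up with only a flat day 9 sample, regard the question as open until you have looked earlier.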